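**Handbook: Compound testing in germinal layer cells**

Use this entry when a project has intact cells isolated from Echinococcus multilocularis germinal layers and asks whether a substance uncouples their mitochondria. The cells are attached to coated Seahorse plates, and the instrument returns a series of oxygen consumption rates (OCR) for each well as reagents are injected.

1. **Test rotenone plus antimycin A against vehicle first**, including mammalian cells as a stock control. The parasite cells may not respond, although this finding comes from a single laboratory.
2. **If they do not respond, drop that injection and the customary non-mitochondrial subtraction.** Their mitochondria still react to FCCP, so subtraction could erase real respiration and destabilize ratios. Retain it if inhibition produces a clear plateau.
3. Titrate FCCP over 0.05–1.6 µM and each substance separately, because their optima differ.
4. Measure baseline, block ATP synthase with 1.5 µM oligomycin, and inject substance, FCCP or matched DMSO into separate wells.
5. Compute **(OCR after − OCR before) / OCR before** across that injection, since this requires no estimate of the mitochondrial share. The denominator must clearly exceed cell-free background.
6. Perform at least three independent experiments with both controls on every plate, because preparations vary. Record the concentrations used.
7. Verify that TMRE fluorescence per aggregate area falls, because increased OCR alone does not establish uncoupling.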